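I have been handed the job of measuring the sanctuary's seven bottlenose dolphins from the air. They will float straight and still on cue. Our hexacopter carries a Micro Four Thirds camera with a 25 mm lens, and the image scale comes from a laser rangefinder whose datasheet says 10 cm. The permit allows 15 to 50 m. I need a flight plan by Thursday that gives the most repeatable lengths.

My instinct is to get close, but calculated length is proportional to logged height. With tilt and bad returns off water, I should allow 0.3–0.4 m of height error, whatever the datasheet says. That is roughly 2% at 16 m and under 1% at 45 m, where coarser pixels still cost little. I will start at 45 m, expecting two to three times better precision and about the same average. The evidence for that gain is thin, so I will check it with separate hovers over a measured plank at several heights.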